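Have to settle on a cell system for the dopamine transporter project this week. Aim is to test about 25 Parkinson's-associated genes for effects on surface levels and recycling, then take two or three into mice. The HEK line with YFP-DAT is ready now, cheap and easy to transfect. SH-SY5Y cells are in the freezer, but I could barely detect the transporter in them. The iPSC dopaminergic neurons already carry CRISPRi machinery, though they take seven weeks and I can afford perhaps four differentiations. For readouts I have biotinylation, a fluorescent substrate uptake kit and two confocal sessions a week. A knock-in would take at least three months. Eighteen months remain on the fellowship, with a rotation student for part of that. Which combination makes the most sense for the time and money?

Screen in the HEK YFP-DAT line, confirm in the iPSC neurons, and skip SH-SY5Y and the knock-in.

Spend three months on siRNA pools with the 96-well uptake kit, normalising to YFP and using nomifensine for background. Uptake also reflects transporter activity, so take the best six through surface biotinylation and recycling assays, with individual oligos. Save confocal time for these.

Check expression first, because genes absent from HEK cells should go straight to neurons. The rotation student could do this and clone guides.

Use one differentiation early to confirm that endogenous DAT is measurable and CRISPRi works, leaving three for replicates on about five genes. If DAT is too low, add tagged DAT by lentivirus. Start mouse approvals now, aiming to choose your candidates by month nine.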